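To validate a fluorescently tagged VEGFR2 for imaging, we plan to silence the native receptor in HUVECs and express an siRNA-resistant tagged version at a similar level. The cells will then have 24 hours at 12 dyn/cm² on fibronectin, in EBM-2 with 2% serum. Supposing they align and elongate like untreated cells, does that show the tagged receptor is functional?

Any rescue experiment presumes a defect to repair. Whether removing a protein causes one can depend on the assay conditions, and where it doesn't, a dead replacement scores as well as a working one. In your flow medium, a tag that ruined VEGFR2 could therefore be approved.

For reasons nobody has identified, HUVECs in low-serum EBM-2 align and elongate despite VEGFR2 knockdown, even though shear phosphorylates the receptor there. They do need it in M199, with or without growth supplements.

Four hours before shear, switch to M199 containing 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and antibiotics. Keep 12 dyn/cm², and add control siRNA, knockdown with empty vector, and knockdown with untagged receptor. Accept the tag for this function only if the empty-vector cells are impaired and both receptors restore the responses comparably.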